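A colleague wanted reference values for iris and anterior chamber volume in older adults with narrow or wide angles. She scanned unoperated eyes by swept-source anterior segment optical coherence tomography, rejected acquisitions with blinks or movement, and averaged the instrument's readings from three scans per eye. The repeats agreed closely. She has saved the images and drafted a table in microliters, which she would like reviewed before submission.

The chamber column is probably adequate, but the iris column is likely to be about 3-3.5 µL too low, or 7-10%. Pigment weakens the light reaching the iris root and back surface, and the pupil margin is hard to distinguish from the lens. The software tends to leave out the same tissue each time, so repeats can agree and still be wrong. The chamber is usually overstated by only about 1%.

She should reopen every radial slice in both groups. Narrow angles tend to have more iris and angle errors, and wide angles more lens errors.

1. Extend the iris root to its junction with the ciliary body. This deserves the most care, since it needs fixing on nearly every slice and peripheral tissue counts most toward volume.
2. Carry the outline to the pupil margin, expecting to edit more than half the slices. Include the posterior pigment epithelium to its outer border.
3. Bring the angle recess to its true apex. The software often sets it back on the ciliary body, enlarging the chamber.
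4. Redraw the anterior lens surface wherever the line strays.
5. Ask a second reader to check the tracings, then recalculate both volumes as V ≈ (π/N) Σ(A × r). N is the number of evenly spaced full-width slices, and the sum covers all 2N halves. A is the outlined area in mm², and r is its centroid's distance from the scan axis in mm, giving microliters.
6. Compare old and new values. A smaller iris, or a chamber that shifts by more than a few percent, calls for another look at the tracing.

The expected sizes have a narrow basis in one CASIA SS-1000 software version, so she should report her own paired differences. She should also acknowledge that even experts are uncertain about exactly where the root ends.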